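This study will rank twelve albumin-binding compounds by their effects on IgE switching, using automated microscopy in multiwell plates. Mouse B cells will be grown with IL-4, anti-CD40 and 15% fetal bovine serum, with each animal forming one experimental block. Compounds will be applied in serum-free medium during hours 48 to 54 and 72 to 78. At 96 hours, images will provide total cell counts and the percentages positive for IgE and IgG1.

The primary comparison will use compound and vehicle wells that receive the same glucocorticoid supplement during both exposures. Serum glucocorticoids support IgE switching, so unsupplemented exposures would lower the reference response and could conceal compounds that block this support. Normalizing to vehicle cannot recover a missing response. IgG1 is largely unaffected by the omission and will not be used alone to accept a plate.

**Calibration.** Cells from each animal will be assigned to continuous serum, unsupplemented exposures, or exposures with 25, 50, 100 or 200 ng/mL corticosterone. The provisional dose is 100 ng/mL, which is effective but has not been optimized. Stimuli will remain present, solvent and washes will match, and all wells will return to serum between and after exposures. B-27 is excluded because it contains albumin.

**Measurement.** Cells will receive 0.1% trypsin for one minute, followed by cold serum, so that captured IgE is not scored as switching. They will then be fixed, permeabilized, stained for both isotypes and imaged using common thresholds.

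**Dose selection.** Recovery will be calculated from IgE-positive percentages as R = (supplemented − unsupplemented) / (continuous serum − unsupplemented). The dose giving R nearest one will be selected, even if another yields more IgE. Raw percentages will also be reported, because R is unstable when the loss is small.

**Ranking.** Each compound's IgE percentage will be divided by that of its supplemented vehicle control within each animal. Compounds will be ranked by geometric mean ratio, with confidence intervals, IgG1 and cell counts alongside. Every plate will retain continuous-serum and unsupplemented controls.

**Mechanism.** Hits will be retested with and without corticosterone. Stronger proportional inhibition with steroid will suggest interference with its contribution. Nontoxic mifepristone pulses in complete medium should reduce IgE but spare IgG1.

**Limits.** One serum lot will be used. Lot effects are plausible but untested, so any replacement will prompt recalibration. Conclusions will be restricted to cultured mouse cells.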